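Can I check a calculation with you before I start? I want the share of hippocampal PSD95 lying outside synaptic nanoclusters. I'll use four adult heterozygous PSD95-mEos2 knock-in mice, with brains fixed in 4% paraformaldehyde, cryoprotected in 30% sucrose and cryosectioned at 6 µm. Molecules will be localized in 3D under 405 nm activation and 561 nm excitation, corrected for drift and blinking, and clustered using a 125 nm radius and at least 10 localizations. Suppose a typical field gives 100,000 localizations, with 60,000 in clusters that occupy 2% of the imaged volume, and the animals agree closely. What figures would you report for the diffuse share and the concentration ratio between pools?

I get 40,000 of 100,000 localizations outside clusters. The concentration ratio is (60,000/0.02)/(40,000/0.98), or 73.5, so my question is whether those scattered events really represent PSD95.

Could the tag put protein there? mEos2 can self-associate, but that would tend to favour clustering. A knock-in also avoids the overexpression that could saturate synaptic binding sites, so I doubt that mislocalization creates a pool this large.

The camera counts flashes, however, and fixed adult brain contributes some of its own. Without any diffuse PSD95, I would still see scattered events. Lipofuscin is mostly granular and persistent, so single-molecule fitting and blink correction should reject much of it. To erase the pool, the surviving background would have to supply 40% of all accepted events, which seems unlikely with bright, photoconverted mEos2. Even 5,000 false scattered events would only shift the results to 37% and 84-fold. An identically imaged wild-type section would measure that correction.

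I also expect some small assemblies to miss the ten-localization threshold, since only about half the PSD95 is tagged and not every tag is detected. Incomplete detection otherwise largely cancels between pools, but the unclustered share can include sparse synaptic protein and need not be freely mobile.

I would report about 40% of detected PSD95 as diffuse, defined as outside clusters at the stated 125 nm and ten-localization criteria, and a roughly 74-fold higher concentration inside nanoclusters. The outside concentration is an average over the remaining imaged tissue volume.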